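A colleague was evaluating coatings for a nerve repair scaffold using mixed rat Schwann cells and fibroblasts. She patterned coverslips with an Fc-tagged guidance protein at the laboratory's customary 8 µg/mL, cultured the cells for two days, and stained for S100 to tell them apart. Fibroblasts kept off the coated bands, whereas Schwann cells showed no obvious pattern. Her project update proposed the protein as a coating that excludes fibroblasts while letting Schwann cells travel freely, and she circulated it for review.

Repeat the patterning at 40 µg/mL or more, with 8 µg/mL in parallel, before describing Schwann cells as unaffected. The update assumes that enough protein to repel fibroblasts is enough to expose any response. A stop response can need more, and a heavily coated scaffold might then trap the very cells it should carry.

Prepare an Fc-only surface for each concentration, matching molarity and any clustering antibody. The antibody need not rise fivefold with the protein. For each cell type, divide the density on the bands by the sum of the densities on and between them. Controls should remain around 0.5, and a Schwann cell score that rises above this at the stronger coating indicates accumulation.

Follow any accumulation with cell tracking, because adhesion and attraction can produce the same picture as arrest. If the distribution stays flat, compare a downstream signal of the protein's receptor on and off the bands. A difference would support going higher.

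Evidence for this dose gap is limited and comes from neurons. Schwann cells may really be indifferent, which the repeat will help establish.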